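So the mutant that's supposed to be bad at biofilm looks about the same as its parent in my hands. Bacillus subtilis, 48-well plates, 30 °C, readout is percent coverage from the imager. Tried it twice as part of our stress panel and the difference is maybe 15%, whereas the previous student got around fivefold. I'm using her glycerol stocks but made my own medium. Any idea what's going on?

My best bet is the medium, since it's the thing you know changed and B. subtilis matrix production is very sensitive to it. Look at your images alongside hers. If your parent is thin and flat, it probably isn't being induced, leaving little for the mutant to lose. If the parent is wrinkled and the mutant is flat but both fill the well, the phenotype is there and coverage has saturated.

For a weak parent, compare your recipe with her notebook, especially manganese, iron and glycerol. Standard MSgg has 50 µM MnCl₂, 50 µM FeCl₃, 0.5% glycerol and 0.5% glutamate. Make the iron stock fresh, add the metals from separate sterile stocks to the cooled base, and check that the pH is 7. If she used LB, ask whether it was really LBGM, which has 1% glycerol and 0.1 mM MnSO₄.

If coverage is saturated, image earlier and reuse her threshold and illumination settings. Even a matrix mutant can cover a well with settled cells or a fragile film, so check that you're focusing on the pellicle and whether she washed or removed anything before imaging. Texture or pellicle dry weight may separate them better.

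The stocks are the less likely culprit, but mix-ups happen and some biofilm mutants, notably sinI, can be overtaken by suppressors. Streak both strains, check for mixed colony types, and confirm the mutation by PCR.

The quickest test is one plate outside the stress panel, with both strains in your current medium, freshly made medium to her recipe, and LBGM. Use three colonies of each, grow to mid-log, match the starting OD at about 0.02, and incubate without shaking. Image at 16, 24, 48 and 72 hours, keeping to the inner wells. Spot 2 µL of each onto MSgg or LBGM agar too. If the colonies clearly differ after three days, the strains are fine and the plate assay needs adjusting. If they look alike, go back to an earlier stock or the original source.

If the gap closes only under phage or another lytic stress, the mutant might be forming matrix-independent clumps that count as coverage. That's uncertain in Bacillus, so give an eps tasA null the same treatment and see whether the imager scores it.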